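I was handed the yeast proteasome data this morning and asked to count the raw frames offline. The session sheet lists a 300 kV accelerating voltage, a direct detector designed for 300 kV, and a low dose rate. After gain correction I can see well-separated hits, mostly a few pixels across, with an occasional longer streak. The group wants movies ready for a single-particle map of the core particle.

Do those streaks call for special handling? They would if this camera were running at 120 kV, and to a lesser extent at 200 kV. Slower electrons produce large events more often, probably through backscattering, and the faint outlying charge pulls the centroid off the entry point. At 120 kV the brightest pixel would be a better position, and I would do better again by giving 1/N to each pixel of an N-pixel event, starting at five pixels.

But this session ran at 300 kV, which is the voltage the sensor was built for. Most electrons pass through and leave compact spots, and a few streaks are normal. There is no voltage mismatch to compensate for, so a separate rule would buy very little. Spreading every hit would actually hurt, because it would discard the good sub-pixel positions of the small ones.

I'll use ordinary centroid counting. I will threshold the corrected frames, group connected pixels, and put one count at each group's intensity-weighted centre. The movies can then go through motion correction and refinement as usual.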